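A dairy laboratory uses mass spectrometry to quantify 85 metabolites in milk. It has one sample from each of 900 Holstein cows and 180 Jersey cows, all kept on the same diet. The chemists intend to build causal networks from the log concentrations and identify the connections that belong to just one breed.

**1. How should they find Holstein-only connections?**

They should bootstrap each breed at its full size, fit a network to every resample, and record the fraction containing each edge. The score is f(Holstein bootstrap) − f(Jersey bootstrap). Comparing single graphs performs poorly, partly because weak shared edges surface only among the more numerous Holsteins. Trimming the Holsteins to 180 reduces that bias but also hides true Holstein edges, which is usually the greater harm.

**2. What changes for Jersey-only connections?**

They should repeatedly draw 180 Holsteins without replacement, refit, and score f(Jersey bootstrap) − f(Holstein subsample). The signal now comes from the Jerseys, who lose no data, while the subtracted term tends to shrink. AUROC, a measure of overall ranking quality, typically holds steady or rises.

**3. How far can they trust the lists?**

The scores are heuristic, and their support comes mainly from sparse linear Gaussian simulations without hidden confounding. The chemists should simulate plausible networks with 900 and 180 observations to check both rankings and choose cutoffs. If precision matters most, they should also try full-size bootstrapping for the Jersey list.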